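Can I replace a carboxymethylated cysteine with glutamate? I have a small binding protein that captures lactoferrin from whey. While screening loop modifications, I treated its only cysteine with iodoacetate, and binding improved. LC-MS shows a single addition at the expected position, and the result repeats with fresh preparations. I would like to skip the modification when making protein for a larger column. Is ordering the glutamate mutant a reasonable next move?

Yes, order it. I would be wary if you had made the side chain by adding a thiol to dehydroalanine, because that route gives mixed D and L residues, and the gain might be missing from an all-L expressed protein. Iodoacetate simply alkylates the sulfur, so your residue has kept its L alpha carbon throughout. Glutamate is the usual natural counterpart. Its side chain is a little shorter, so confirm binding against your modified protein as you would for any new mutant, then make the column.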